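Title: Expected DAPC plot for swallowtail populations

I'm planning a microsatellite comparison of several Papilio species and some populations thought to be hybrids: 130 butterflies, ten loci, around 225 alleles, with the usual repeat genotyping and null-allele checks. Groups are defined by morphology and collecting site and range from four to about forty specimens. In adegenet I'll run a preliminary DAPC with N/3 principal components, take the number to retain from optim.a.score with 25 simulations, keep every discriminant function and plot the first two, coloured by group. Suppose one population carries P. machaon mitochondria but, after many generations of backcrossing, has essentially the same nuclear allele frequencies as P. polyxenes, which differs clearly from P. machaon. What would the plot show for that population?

I start with what actually differs between this population and P. polyxenes. Its mitochondria do, but DAPC sees only nuclear microsatellite genotypes. Its label and collecting site also differ, and perhaps its sample size. Null alleles or size homoplasy could distort comparisons between species, but two groups with essentially the same alleles should suffer the same errors, so I expect those to cancel.

Sampling noise doesn't cancel so neatly, because DAPC actively seeks differences between the labels supplied. With about 225 alleles and 130 butterflies, retaining too many components could separate equivalent groups, so I have to ask whether the selection method decides the picture. The preliminary 43 components are generous, but optim.a.score penalises discrimination that also appears with shuffled labels. Cross-validation might choose another number and change the tightness of the clusters. To change the reading, though, chance differences would have to rival real species differences on the first two axes, which is unlikely. A group of only four could sit somewhat off centre, with an unreliable ellipse.

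I also consider whether other species could dominate those two axes and hide the machaon–polyxenes contrast. That is possible, but the retained later functions would reveal it, and it wouldn't pull this population away from P. polyxenes.

I therefore expect its points to overlap the P. polyxenes cluster, apart from P. machaon, with membership probabilities shared largely between its own label and P. polyxenes. It should not be intermediate. Its hybrid history would emerge only from comparing this plot with the mitochondrial result.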